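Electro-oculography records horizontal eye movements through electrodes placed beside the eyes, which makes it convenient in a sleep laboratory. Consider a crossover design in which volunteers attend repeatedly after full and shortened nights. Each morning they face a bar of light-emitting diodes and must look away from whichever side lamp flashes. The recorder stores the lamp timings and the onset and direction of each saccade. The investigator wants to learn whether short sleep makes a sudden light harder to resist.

Tired volunteers may respond later, lose track of the instruction, or be drawn more strongly to the lamp. These changes can offset one another in percent correct. Separating them requires accuracy to be resolved by the time available to process the flash.

Use the central lamp's extinction as the command to move, with a 450 ms deadline, and flash the side lamp unpredictably 0–350 ms after that command. Retain early guesses. Accumulate several thousand trials per volunteer and condition, then plot accuracy against the flash-to-saccade interval in sliding 20–40 ms windows.

The curve typically starts at chance, sinks near 100 ms as the flash captures gaze, and then recovers. Compare conditions chiefly on when it reaches 75% correct, and also on the dip below chance. Estimate lapses only where each condition's curve has levelled off, lengthening the deadline if necessary. A borrowed cutoff is unsafe, since without urgency reflex-like errors often occur at 160–250 ms.

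This shape has not been equally clear in all laboratories. Verify it in pilot recordings with your own electrodes.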